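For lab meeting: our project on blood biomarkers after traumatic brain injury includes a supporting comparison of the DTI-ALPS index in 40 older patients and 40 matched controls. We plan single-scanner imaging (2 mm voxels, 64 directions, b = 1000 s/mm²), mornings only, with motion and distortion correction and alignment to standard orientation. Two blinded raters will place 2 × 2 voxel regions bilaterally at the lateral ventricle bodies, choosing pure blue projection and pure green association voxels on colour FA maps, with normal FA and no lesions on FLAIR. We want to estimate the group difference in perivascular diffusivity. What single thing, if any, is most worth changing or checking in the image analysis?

The ALPS index divides left-right diffusivity in the projection and association regions by diffusivity along the other axis perpendicular to each tract. Anything that preferentially eases left-right diffusion raises it, so the question is how the perivascular contribution compares with the alternatives.

Scanner, time of day, head orientation, motion and rater bias are dealt with by the design. Ventricular enlargement could introduce fluid, but small regions with normal FA and clean FLAIR make substantial contamination unlikely.

Perivascular spaces occupy something like 1% of normal white matter. Against a radial diffusivity near 0.6 × 10⁻³ mm²/s, tissue retains about 55% of its signal at b = 1000, whereas freely diffusing fluid retains 5%. That volume of aligned fluid therefore shifts the index by perhaps 2%, or somewhat more given fluid's longer T2, and a group difference would be only part of this.

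Axons running left to right, including callosal fibres, also pass through this area. Along their length they retain about 20% of their signal, so a crossing population of just 10% raises left-right diffusivity by roughly 10%. Such a voxel still looks pure blue or green, because colour shows only the principal eigenvector, and its FA can be normal. Callosal axons are also particularly vulnerable to trauma, often without FLAIR lesions. Losing a third of that crossing population would lower the index by more than the whole estimated perivascular contribution. These fractions are rough, but the bias follows the injury, so neither matching nor blinding removes it.

The serious risk is that axonal injury will be read as reduced perivascular diffusivity, especially if the index then correlates with blood markers of axonal damage. The most worthwhile change is to fit a crossing-fibre model to the existing 64-direction data, quantify the left-right fibre fraction in every region, and test whether the group difference survives adjustment for it. Because this model is imperfect at b = 1000, any remaining difference should be reported as an ALPS difference compatible with, but not specific to, perivascular change.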